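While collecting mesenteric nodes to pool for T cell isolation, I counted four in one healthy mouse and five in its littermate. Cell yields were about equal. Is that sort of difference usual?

Yes, that's entirely usual. The mouse mesenteric chain commonly has around four or five nodes, and the count varies even between littermates. Neighbouring nodes can also be fused or sit so closely in the fat that two look like one. With similar yields from two healthy mice, you most likely collected the same amount of lymphoid tissue divided up differently, so go ahead and pool them as planned.

For consistent preparations, a few habits matter more than the count:

- Find the caecum, fan out the mesentery and follow the whole chain towards the mesenteric root, using the same boundaries each time.
- Trim away fat, which can reduce viability. Nodes are firmer and slightly more translucent, and once clean they sink in medium while fat floats.
- Collect into cold medium with 2% serum, press gently through a 70 µm strainer and rinse it well. T cells don't need enzymatic digestion.
- Record viable cells per mouse rather than per node. Roughly 10 to 30 million total cells is typical for an adult, depending on age, strain and housing.

I'd only go back to look for a missed node if a low count came with a clearly lower yield.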